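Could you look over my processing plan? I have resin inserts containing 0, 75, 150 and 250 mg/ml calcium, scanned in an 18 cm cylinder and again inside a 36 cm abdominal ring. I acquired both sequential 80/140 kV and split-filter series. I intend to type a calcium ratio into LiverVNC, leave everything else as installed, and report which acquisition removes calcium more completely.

Untick the iodine beam-hardening correction first, or your ranking will largely reflect that setting. It treats whatever you type as iodine in a head and rescales it for the ring, overshooting calcium's smaller change. Typing the ring's own ratio with it on counts size twice.

Next, regress low-energy HU on high-energy HU for all four combinations of size and mode. Look at the slopes before predicting any bias, since adding the ring may raise the sequential ratio while lowering the split-filter one.

The recovered fraction is approximately (R_true − 1)/(R_effective − 1), where R_effective is the ratio after correction. An upward overshoot leaves sequential inserts bright and loses about a fifth of their concentration. A downward overshoot can take the split-filter denominator near or through zero, turning inserts fully black or white. This mechanism is inferred, so process a copy with the correction on to check your system.

For your report, use each combination's own slope and enhancement calibration, with fat and resin as basis materials. Score removal against your calcium-free insert, because resin itself sits above zero HU.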